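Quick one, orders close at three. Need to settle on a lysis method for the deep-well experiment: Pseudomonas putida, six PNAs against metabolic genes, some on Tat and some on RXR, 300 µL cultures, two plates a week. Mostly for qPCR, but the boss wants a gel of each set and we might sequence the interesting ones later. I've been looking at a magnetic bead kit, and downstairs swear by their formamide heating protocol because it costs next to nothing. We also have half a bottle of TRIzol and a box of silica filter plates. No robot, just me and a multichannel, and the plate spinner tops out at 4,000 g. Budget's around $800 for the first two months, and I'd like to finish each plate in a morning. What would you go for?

I'd use lysozyme, then your silica plates. Order lysozyme, about 300 mL of RLT or equivalent, DNase and a little phenol for stop solution. Sixteen full plates leaves about 50 cents a sample, so it's tight. Beads are easier and would suit a few hundred samples, but full plates would blow your budget.

After Tat-PNA treatment, hot formamide can shift 16S and 23S despite column cleanup, spoiling your gels. Mild lysozyme lysis avoids this in Salmonella, but needs checking in P. putida.

Stop cultures with 60 µL ice-cold 5% phenol in ethanol, pellet cold at 4,000 g for 5 to 10 minutes and remove the medium thoroughly. Resuspend in 50 µL TE (pH 8.0) with 0.5 mg/mL lysozyme for 5 minutes at room temperature. Add 175 µL RLT, then 340 µL absolute ethanol, and load the silica plate. Wash twice with 500 µL of 80% ethanol, spin dry for 10 minutes and elute in 50 µL water. Allow about three hours, then DNase-treat what you need for qPCR. RLT lysates keep at −80 °C if time runs short.

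Try a few wells first to check yield and bands, using cells treated with each intact conjugate, since free Tat or RXR conjugates can miss the shift. Also spike untreated cells with each conjugate at lysis. Their bands and target Cts should match unspiked controls, as carryover can mimic knockdown. Formamide would be a reasonable cheap screen for conjugates that pass this pilot with it.

TRIzol is the fallback, though it can under-recover long RNAs. In the hood, heat pellets in 200 µL at 60 °C for 10 minutes in capped, phenol-resistant cluster tubes, cool, add 40 µL chloroform and shake. Spin at 4,000 g for 20 to 30 minutes, cold if possible. Mix about 80 µL of aqueous phase with an equal volume of absolute ethanol and load as above.

Freeze half of each eluate for sequencing, and pool replicate wells from the same culture if yields are low.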